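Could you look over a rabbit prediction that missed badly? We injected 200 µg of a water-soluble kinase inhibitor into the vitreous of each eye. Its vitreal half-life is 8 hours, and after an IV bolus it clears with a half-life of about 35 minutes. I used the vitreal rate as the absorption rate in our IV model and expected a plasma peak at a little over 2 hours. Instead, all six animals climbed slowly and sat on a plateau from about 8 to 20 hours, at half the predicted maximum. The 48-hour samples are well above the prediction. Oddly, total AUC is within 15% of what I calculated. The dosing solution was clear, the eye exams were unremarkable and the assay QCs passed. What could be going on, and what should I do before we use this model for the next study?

My best bet is that the model is missing a delay between vitreous and blood. The vitreal half-life describes loss from the vitreous, but drug must still cross ocular tissues before reaching plasma, which can take nearly as long. That lowers and delays the peak while preserving AUC, so your clearance and bioavailability are probably about right.

Keep the IV parameters and vitreal rate fixed and add a transit compartment after the vitreous (up to three if needed), estimating mean transit time from your plasma data. Start around 8 hours, since a second step of that size would roughly halve the peak and move it to 10 hours. Not every drug shows this delay, so check that adding it improves the rise, peak and tail.

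If the tail remains underpredicted, consider reversible tissue binding, particularly to melanin if the rabbits are pigmented, and add a slowly releasing compartment. Precipitation is less likely with normal exams, but if solubility depends on an acidic vehicle, check by diluting the formulation into vitreous at 37 °C.

To distinguish these, deconvolve the plasma data against the IV profile and compare cumulative absorption with vitreous loss. A terminal half-life near 8 hours supports simple transit, while a much longer one suggests slower transit or a depot.

Before relying on the model, test it in a few animals sampled from the first hour through 96 hours, collecting vitreous, aqueous, iris-ciliary body and retina-choroid at staggered times. Meanwhile, use the deconvolved input for planning at similar doses.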